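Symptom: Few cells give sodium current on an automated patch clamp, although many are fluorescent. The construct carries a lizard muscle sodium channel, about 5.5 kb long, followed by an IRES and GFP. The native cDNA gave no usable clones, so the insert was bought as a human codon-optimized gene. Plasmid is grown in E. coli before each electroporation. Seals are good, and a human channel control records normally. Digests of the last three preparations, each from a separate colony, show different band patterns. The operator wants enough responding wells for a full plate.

The telling detail is that separate colonies give different digests. The plasmid is probably rearranging in the bacteria, and GFP can survive a deletion in the channel. Buying an optimized gene does not rule this out. Optimizers aim for expression and may keep or create repeats or cryptic bacterial promoters, so another routine optimization could fail too.

Sequence the preparations. If the insert is damaged, have it resynthesized with DNA as unlike the original as possible, encoding the same protein.

1. Obtain the native reference by directly sequencing PCR products from cDNA, with no passage through bacteria.
2. At each position, select the synonymous codon with the most differences from the native codon. Settle ties by moving away from the failed commercial version.
3. Edit out new repeats, promoter-like motifs, extreme GC content and runs of rare codons.
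4. Calculate identity to the native gene as matching bases divided by coding length. Take the lowest practical value, since no safe threshold is known, and confirm that the translation is unchanged.
5. Order the gene with the supplier's automatic optimization disabled.
6. Digest and fully sequence every preparation meant for electroporation, and check that the plasmid stays intact after regrowth.
7. Record alongside mock-transfected cells. An intact construct can still express weakly, so small currents alone do not show that the fault has returned.

While waiting, screen extra colonies of the existing construct at 30 °C in a strain made for unstable DNA. This costs little but may not be enough.

Support for this remedy is qualitative and comes from two related frog channels in one vector, so let the regrowth check decide whether it has worked in yours. Do not use it if native codon usage or RNA regulation is the subject of the experiment.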